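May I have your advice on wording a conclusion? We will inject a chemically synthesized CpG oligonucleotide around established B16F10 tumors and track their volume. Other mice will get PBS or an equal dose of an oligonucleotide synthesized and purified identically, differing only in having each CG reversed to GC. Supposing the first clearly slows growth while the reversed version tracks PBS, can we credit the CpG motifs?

Yes, you can. Blaming CpG is premature when empty, kit-purified pcDNA3.1 slows B16F10 tumors, as it does despite passing endotoxin testing. Something co-purified from the bacteria might contribute there, so such plasmids should first be repurified with Triton X-114.

Your oligonucleotides are synthetic, and your control shares their chemistry, purification and dose while lacking only the motifs. Any activity from the preparation would appear in that group too. Detergent extraction would add nothing to this comparison. Test the two oligonucleotide groups directly against each other and attribute the difference to the CpG motifs.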